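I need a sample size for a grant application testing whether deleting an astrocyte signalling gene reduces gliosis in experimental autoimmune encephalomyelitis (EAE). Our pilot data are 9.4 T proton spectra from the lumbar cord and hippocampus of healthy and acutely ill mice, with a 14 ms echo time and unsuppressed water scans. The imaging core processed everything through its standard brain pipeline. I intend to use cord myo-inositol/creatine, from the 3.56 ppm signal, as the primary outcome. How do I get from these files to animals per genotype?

The usual approach is to put the pipeline's myo-inositol difference and variance into a power calculation, but here that could size the experiment around the wrong metabolite. Glycine appears to provide most of the 3.56 ppm signal in mouse lumbar grey matter. A brain basis that omits it can inflate myo-inositol, and adding animals will not remove that bias.

Rebuild the pilot estimates first, giving the second step priority.

1. Keep only scans with comparable grey matter placement and water lines no wider than about 28 Hz. Stay at 14 ms for the main experiment.
2. Ask the core for a basis simulated for your sequence that includes both glycine and myo-inositol. Have them fit up to 4.2 ppm, so that the 4.06 ppm resonance helps constrain myo-inositol.
3. Request a second run with glycine removed. Residuals between 3.45 and 3.65 ppm should clearly deteriorate only in the cord, with hippocampus serving as the control.
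4. Tabulate how many animals in each group have Cramér-Rao bounds of about 15% or less for each metabolite. If few qualify for myo-inositol, its change is unknown and supplies no effect size.
5. Scan phantoms and a few mice at an echo time around 30 ms, where coupling suppresses myo-inositol but a weakened glycine singlet survives. This matters because the evidence for glycine dominance is still narrow.
6. Use creatine as the denominator only once it proves stable against water.

Since your hypothesis concerns gliosis, make quantitative astrocyte and microglial staining the primary outcome. For 80% power at a two-sided 5% level, you need roughly n = 16 × (SD/difference)² mice per genotype, plus an allowance for losses. Take the standard deviation from staining data and use the smallest difference that would matter biologically.

Glycine can be a secondary outcome reflecting amino acid metabolism during inflammation. Propose myo-inositol only if it fits reliably and its other resonances confirm the increase.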